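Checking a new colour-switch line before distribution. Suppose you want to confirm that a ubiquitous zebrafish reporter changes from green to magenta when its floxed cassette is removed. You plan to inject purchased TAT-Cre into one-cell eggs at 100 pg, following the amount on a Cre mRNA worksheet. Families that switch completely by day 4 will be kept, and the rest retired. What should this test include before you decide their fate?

You could retire a good line. At 100 pg, TAT-Cre supplies too little enzyme for detectable switching, and 0.5 ng gives mostly mosaics. About 1 ng fully converts most healthy larvae. Repeated translation probably explains why mRNA needs less, but the fix is more protein either way.

Inject 1–2 ng into the cell, trying 2 nL at 1 µg/µL first. Lots and lines can vary, so compare 0.5, 1, 2 and 5 ng with mock injections. Judge each family at the dose giving the most healthy magenta larvae with no green left.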